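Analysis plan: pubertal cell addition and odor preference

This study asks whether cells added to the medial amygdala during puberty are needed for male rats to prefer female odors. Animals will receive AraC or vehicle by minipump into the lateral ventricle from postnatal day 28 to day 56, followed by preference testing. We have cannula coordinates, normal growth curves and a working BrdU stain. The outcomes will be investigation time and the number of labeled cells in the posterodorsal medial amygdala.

Step 1. Set the routes. We do not know where this region's progenitors divide, so we will assume that ventricular delivery misses them. Both BrdU and AraC appear to act mainly near the ventricles when given this way, even for four weeks. Combining them in the pump could leave controls unlabeled and the target unsuppressed. Because the evidence is qualitative and defines no cutoff distance, we will measure suppression directly.

Step 2. Label systemically. Both groups will receive intraperitoneal BrdU once daily throughout infusion, with none in the pumps. Within the conventional 50–200 mg/kg range, we will select the lowest dose that yields reliable counts and preserves growth.

Step 3. Run a validation cohort before the behavioral cohort. A blinded observer will count matched sections of the medial amygdala and the anteroventral periventricular nucleus, our positive control. Each rat contributes one value per region. Counts are relative, since injections capture only some divisions.

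Step 4. Estimate each region's knockdown, with a confidence interval, as 1 − (mean AraC count ÷ mean vehicle count). Suppression during puberty may be only about a third even near the ventricle, so the cohort will be sized to detect a modest reduction.

Step 5. Apply the decision rule.

- If both regions show knockdown, the main study proceeds.
- If neither does, we will inspect cannula placement, pump output and dose.
- If only the positive control does, the pump works but probably misses the target's progenitors. We will then develop and validate local infusion, or change the target.

Step 6. Interpret behavior conditionally. We will compare preference between groups and report amygdala knockdown alongside it. Unchanged preference says nothing about these cells without demonstrated local suppression. Altered preference after ventricular AraC cannot be assigned to the amygdala alone, because several periventricular regions are affected too.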